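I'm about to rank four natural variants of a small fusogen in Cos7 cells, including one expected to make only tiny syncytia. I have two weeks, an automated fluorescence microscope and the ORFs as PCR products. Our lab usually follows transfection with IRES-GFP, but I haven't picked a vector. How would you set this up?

Design it around your feeblest variant. Whenever an activity is only just measurable, packaging it with a reporter may decide whether you detect it at all, and the reporter's own signal won't tell you what was lost.

Your lab's usual cassette carries that risk. For reasons still unknown, weak fusogens placed ahead of IRES-GFP can yield no syncytia, even though they are untagged and the cells glow. Your fourth variant might be recorded as dead when it is merely poor.

Clone each ORF without a tag, alone on its transcript, in one backbone, and rank those. Put a GFP plasmid in separate wells, include empty vector and a known fusogen, and image stained nuclei and F-actin. Record syncytium frequency, and compare the diameters of at least 30 per variant across four wells. If you ever inherit an IRES negative, repeat it in this bare format before trying a tag.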